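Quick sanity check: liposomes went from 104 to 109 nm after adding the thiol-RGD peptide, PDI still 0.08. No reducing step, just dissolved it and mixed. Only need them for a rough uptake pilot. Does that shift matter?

No, that shift is fine for your pilot. A 5 nm increase is consistent with peptide on the surface and is close to ordinary DLS variation, while a steady PDI of 0.08 argues against aggregation. Skipping reduction is also normal for a freshly dissolved peptide supplied as the free thiol.

Size alone doesn't prove coupling, but the uptake comparison will tell you whether the peptide is doing anything useful. Assuming these are maleimide liposomes, I would carry on like this:

1. Quench leftover maleimide with about 1 mM cysteine for 15 to 30 minutes, since it can react with cell surface thiols and increase uptake on its own.
2. Remove free peptide by gel filtration or dialysis so it doesn't compete for integrins.
3. Run cysteine-quenched liposomes without RGD alongside, matched for fluorescence. Around 50 to 100 µM total lipid for one to two hours at 37 °C is a reasonable start.

Have a quick look at the cells before washing, because RGD can loosen their attachment and you could rinse away the ones you want to measure.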